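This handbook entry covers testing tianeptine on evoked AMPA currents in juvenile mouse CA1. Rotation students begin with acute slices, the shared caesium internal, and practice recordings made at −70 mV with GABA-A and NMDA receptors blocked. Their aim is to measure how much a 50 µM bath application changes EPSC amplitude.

1. Supplement the internal with 100 µM spermine. Otherwise, polyamine washout can enlarge EPSCs and hide enhancement, which apparently reflects relief of polyamine block.
2. Record immediately after break-in, because waiting conceals this growth. Amplitudes at 10–15 minutes should match the first 30 seconds before you add drug.
3. Interleave spermine-free cells, because labs obtain mixed results and the dependence needs checking here.
4. For µ agonists, also compare field responses with and without GABA-A blockade, because some may only disinhibit.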